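Needles several micrometres long can grow in a drug nanosuspension whose reported particle size barely moves. Light scattering describes the abundant small particles, while sparse needles settle or go unsampled, so it takes a microscope to rank batches properly.

Likewise, dissolving all the stain in a bacterial biofilm well adds the bottom film to the ring at the air surface. A heavy ring can conceal strong growth below. Both summaries speak mainly for the majority of the material.

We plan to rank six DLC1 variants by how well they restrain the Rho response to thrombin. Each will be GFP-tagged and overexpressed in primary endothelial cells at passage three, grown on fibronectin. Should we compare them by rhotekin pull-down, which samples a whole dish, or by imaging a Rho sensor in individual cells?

A ranking from pooled material loses any differences confined to a small share of it. Here the basal membrane is that share, like the needles or bottom film, and Rho elsewhere supplies the overwhelming background. Active variants could therefore tie with inactive ones.

Choose imaging, because endothelial DLC1 can suppress basal Rho activation while total RhoA-GTP is undiminished. Use total internal reflection fluorescence (TIRF) to isolate the basal plane, with dT-2xrGBD, which relocates to endogenous active Rho. Include GFP, wild-type and catalytically dead controls. Rank variants at matched expression by their signal 2 minutes after thrombin, relative to each cell's baseline, across at least three independent experiments.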